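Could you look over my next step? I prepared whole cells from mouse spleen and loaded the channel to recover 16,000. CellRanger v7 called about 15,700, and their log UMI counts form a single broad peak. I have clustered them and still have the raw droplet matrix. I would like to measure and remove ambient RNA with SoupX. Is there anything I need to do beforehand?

You can go straight ahead. Extra work is needed when CellRanger calls far more cells than were expected and the surplus forms a separate low-UMI peak. Those barcodes are often empty droplets, which can make SoupX greatly overestimate contamination. Your calls match your loading and show no such peak, so forcing a cell number would gain nothing. Give SoupX the filtered counts, your clusters and the full raw matrix, then run `autoEstCont`. Look at the estimate, which is commonly 0–10% for whole cells, and apply `adjustCounts` if it is reasonable.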